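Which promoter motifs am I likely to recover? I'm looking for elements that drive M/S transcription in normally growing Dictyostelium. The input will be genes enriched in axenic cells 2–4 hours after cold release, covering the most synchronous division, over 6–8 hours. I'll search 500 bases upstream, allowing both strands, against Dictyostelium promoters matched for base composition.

The AT-rich genome is the obvious worry, but your matched background already allows for it.

Consider instead how the genes qualify: they are abundant while something visible happens, shortly after a shock. Genes that prepare for an event can be fading by the time it occurs, and shocked cells may reach it by an unusual transcriptional route.

Your window is centered on the G2 growth peak at 3 hours, and follows a first cycle that is probably perturbed by cold. Any strong motifs are thus likely to come from ribosomal protein and other growth promoters, and you would mistake them for mitotic elements.

Draw the input from the period leading into the second division, which better reflects unperturbed M/S expression. From an hourly series of about 10 hours, take genes peaking at 5–7 hours and significantly above their 3-hour level, excluding 0–2 hours from the comparison. These times are tentative, so confirm that the list overlaps the cytokinesis cluster markers of unsynchronized cells before searching its promoters.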